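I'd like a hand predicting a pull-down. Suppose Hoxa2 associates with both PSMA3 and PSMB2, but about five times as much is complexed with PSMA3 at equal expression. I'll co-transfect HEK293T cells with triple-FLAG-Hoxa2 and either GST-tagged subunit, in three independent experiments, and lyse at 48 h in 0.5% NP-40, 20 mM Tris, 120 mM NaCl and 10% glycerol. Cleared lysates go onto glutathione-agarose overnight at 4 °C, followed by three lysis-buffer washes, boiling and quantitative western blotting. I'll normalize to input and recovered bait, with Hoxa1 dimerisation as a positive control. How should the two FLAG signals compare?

Each FLAG signal will consist of Hoxa2 recovered through the bait plus any retained nonspecifically. Overexpressed Hoxa2 could stick to glutathione-agarose or GST, and the Hoxa1 positive control would not reveal this. Since both samples share the same prey, beads and buffer, such background would add similarly to each and compress the ratio. If specific PSMB2 recovery is one unit, a background of 0.2 gives about 4.3-fold, and a background of one gives threefold. Reducing the difference to twofold would take three times the specific PSMB2 signal. With cleared lysates, a fairly low-binding resin and three washes in 0.5% NP-40 and near-physiological salt, modest background is more likely than that, given that both associations are taken as real.

Complexes could also dissociate or re-form during overnight binding and washing. To erase the difference, the PSMA3 complex would have to be recovered about five times less efficiently than the PSMB2 complex. The buffer is mild and cold, and nothing given suggests such a bias. Ordinary differences in expression and bait capture are addressed by normalizing to input and recovered bait.

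Both pull-downs should therefore contain FLAG-Hoxa2, with the normalized PSMA3 signal roughly five times the PSMB2 signal, or somewhat less if background contributes, provided both bands are within the blot's linear range. A GST-only sample would allow that background to be subtracted and would be needed to demonstrate the weaker association independently, but it is unlikely to change the ranking.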